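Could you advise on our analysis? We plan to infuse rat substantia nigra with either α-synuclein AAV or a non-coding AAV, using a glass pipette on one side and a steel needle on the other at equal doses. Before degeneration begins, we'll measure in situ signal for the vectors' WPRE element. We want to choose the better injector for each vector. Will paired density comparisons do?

Your measure of delivery passes through the cells' own machinery, so it could mislead if the conditions being compared affect that machinery differently. A nuclear import inhibitor, for instance, can exaggerate its apparent effect by lowering the total amount of a tagged protein, possibly by hindering plasmid expression.

With AAV, a transcript lacking an open reading frame tends to give weak puncta while a coding one fills cells, probably through differences in RNA retention or decay. Comparing their densities can make a well-delivered null look underdosed.

However, each of your pairs has the same construct on both sides. The null may well be dimmer throughout, but that cannot favor pipette over needle. Go ahead with densitometry, take the difference between sides in each rat, and run the paired comparison for each vector.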